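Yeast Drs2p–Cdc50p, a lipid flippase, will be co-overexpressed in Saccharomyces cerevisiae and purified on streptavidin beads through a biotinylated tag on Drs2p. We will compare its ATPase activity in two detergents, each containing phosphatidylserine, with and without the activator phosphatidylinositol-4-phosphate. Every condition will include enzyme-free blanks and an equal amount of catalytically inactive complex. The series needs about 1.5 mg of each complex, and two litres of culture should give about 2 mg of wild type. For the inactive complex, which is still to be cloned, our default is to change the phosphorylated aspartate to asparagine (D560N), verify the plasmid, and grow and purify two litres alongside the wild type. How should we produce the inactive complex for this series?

The inactive complex has to reveal ATP hydrolysis by co-purifying contaminants, which may themselves respond to detergent or lipid. D560N removes the phosphorylation site, so residual turnover is not a serious concern, and the blanks cover spontaneous hydrolysis. Native Drs2p lacks the tag and should largely wash away.

The less secure assumption is that the mutant will purify like the wild type. Two litres leave little margin, since a yield just over 25% lower would leave the series short, and a verified plasmid says nothing about expression or assembly. Moreover, the beads select only for Drs2p, so Cdc50p is recovered only if it stays bound. Cdc50p contacts a pump that changes shape through its cycle, and preventing phosphorylation could favour a state that holds it less tightly in detergent. D560N might therefore give less protein, or Drs2p short of its partner.

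Either outcome would matter. With a poorer yield, matching the amount of complex could add more contaminating ATPase and overstate the background. Growing more culture would restore the quantity without necessarily correcting the composition.

An alternative is E342Q, in the conserved DGET motif, which allows phosphorylation but blocks dephosphorylation. It should stall the pump in a different state that may retain Cdc50p better, although its yield is also unmeasured and slight turnover could remain. Since cloning has not begun, making both costs little compared with repeating a failed preparation.

I recommend cloning D560N and E342Q together and purifying each at small scale beside the wild type before committing the large culture. Compare yield, purity and the Cdc50p-to-Drs2p ratio in both detergents, and confirm that activator-stimulated hydrolysis is negligible. Then produce the inactive mutant that best matches the wild type, setting the culture volume from its measured yield to give comfortably more than 1.5 mg.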